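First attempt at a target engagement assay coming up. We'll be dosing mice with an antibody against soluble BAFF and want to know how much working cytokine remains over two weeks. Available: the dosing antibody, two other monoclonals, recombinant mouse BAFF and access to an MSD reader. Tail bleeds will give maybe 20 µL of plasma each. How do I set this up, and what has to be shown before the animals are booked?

Build a free BAFF assay, since total BAFF often rises after dosing. Capture with BAFF-R-Fc, provided your drug blocks that binding, and detect with a SULFO-TAG monoclonal that competes with neither. Start both around 1 µg/mL. The dosing antibody is a fallback capture, though it reports unoccupied epitope rather than receptor binding.

Dilution and long incubations release bound BAFF, so try 5 µL of plasma diluted fivefold, with 15 to 30 minutes of capture.

Before booking, show that endogenous BAFF dilutes in parallel with the standard, survives freezing and thawing, and is quantifiable at 10% of baseline. Then titrate drug into plasma up to the expected peak, and check how much dilution and capture time shift the suppression curve.

Include predose bleeds and isotype controls, and confirm function by terminal splenic B cell counts.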